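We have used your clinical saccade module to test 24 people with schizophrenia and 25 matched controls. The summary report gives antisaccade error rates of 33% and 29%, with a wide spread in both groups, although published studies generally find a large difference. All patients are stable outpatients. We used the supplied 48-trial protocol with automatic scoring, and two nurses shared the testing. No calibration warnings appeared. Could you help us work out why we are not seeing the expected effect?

Your controls stand out most: 29% is high, with around 20% or less being more usual, while 33% is plausible for stable patients. I would first suspect instructions or scoring.

Split the results by nurse, and have each demonstrate their instructions and practice. People who understand the task correct nearly all their errors, so many uncorrected errors suggest misunderstanding. If so, retest with one script and ten practice trials.

Next, hand-score five people per group, blind to diagnosis, checking for blinks, tiny movements or anticipations under 80 ms counted as errors. If scores disagree, rescore everyone.

If both checks pass, review control screening and calculate the difference's confidence interval, which may still include a sizeable effect with these numbers.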